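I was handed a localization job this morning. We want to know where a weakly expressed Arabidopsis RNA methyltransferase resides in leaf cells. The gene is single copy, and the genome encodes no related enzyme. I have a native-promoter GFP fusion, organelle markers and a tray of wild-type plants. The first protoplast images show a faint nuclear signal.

I would normally image this fusion in wild type, although that can miss a compartment when a more abundant, redundant paralog is present. In that case I would add the paralog's knockout, with a strong-promoter fusion as a second test. My gene has no paralog, though, so there is nothing to knock out, and wild type is the right background. I will transfect several preparations, set background from cells without the fusion, expose for faint signal and check marker overlap in single optical sections. Then I will report the locations detected under those conditions.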